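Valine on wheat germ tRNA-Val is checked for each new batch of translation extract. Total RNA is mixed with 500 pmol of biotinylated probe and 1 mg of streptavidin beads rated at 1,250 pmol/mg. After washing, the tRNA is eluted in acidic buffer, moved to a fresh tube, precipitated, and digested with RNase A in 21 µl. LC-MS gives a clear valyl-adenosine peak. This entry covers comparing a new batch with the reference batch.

The tRNA leaves the beads before it meets RNase. Excess beads can cost most of the signal when they sit in a small digest, but this digest contains none, so proceed as usual.

1. Keep the 1 mg of beads, because their spare capacity cannot hinder digestion in another tube.
2. Process equal RNA amounts from both batches with identical elutions, so that recovery is comparable.
3. Sum the 2′ and 3′ peaks and divide by the internal standard to cancel instrument variation, then report the ratio of new batch to reference.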